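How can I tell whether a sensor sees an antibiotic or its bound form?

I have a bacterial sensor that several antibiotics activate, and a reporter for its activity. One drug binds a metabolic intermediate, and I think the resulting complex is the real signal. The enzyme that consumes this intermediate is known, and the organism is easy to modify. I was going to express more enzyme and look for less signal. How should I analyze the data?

Best answer: Analyze sensitivity across a range of doses. When little of the target is occupied, complex concentration is about [drug][target]/Kd, with Kd the dissociation constant. More target therefore means less drug for the same response. Signal height is a poor guide, since overexpression can cut it in half nonspecifically in cells that grow and survive normally. A catalytically dead enzyme won't resolve this, because catalysis itself may disturb the pathway.

- Include a mutant lacking the enzyme, if viable. Accumulation may be easier to interpret than depletion.
- Obtain complete subinhibitory curves, with untreated samples, for your drug and an activator that binds something else.
- Compare plateaus, normalize each curve to its own extremes, and fit y = 100/(1 + (EC50/dose)^h). EC50 is the half-response dose, and h is the slope.
- Test shared versus separate EC50 values by F test.

Only a shift missing from the control drug argues for target dependence. The evidence comes from one organism, reports elsewhere are mixed, and some pools resist manipulation. Check yours by complementing the mutant and, if possible, measuring the intermediate.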